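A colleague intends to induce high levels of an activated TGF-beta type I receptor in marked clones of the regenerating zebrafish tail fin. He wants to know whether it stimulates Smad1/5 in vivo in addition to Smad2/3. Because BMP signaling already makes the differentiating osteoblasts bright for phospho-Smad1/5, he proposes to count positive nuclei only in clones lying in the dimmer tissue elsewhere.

Counting new positives against a dim background is customary, but it discards the cells in which inhibition would show. The related fly receptor Baboon, when activated and overexpressed, eliminates the normal phospho-Mad pattern of the larval wing pouch, possibly by monopolizing a type II receptor that BMP signaling needs. Whether his construct does likewise in the fin has to be measured.

He should divide the intensity in osteoblasts within clones by that in neighboring unmarked osteoblasts, and compare it with marker-only clones stained alongside. Clones depleted of the BMP type I receptor will show how far the signal can drop. A lower ratio with the transgene means it inhibits BMP signaling.

An empty count would also leave his original question open, since Smad2/3 might keep the receptor from acting on Smad1/5. He should deplete Smad2/3 with and without the transgene, then knock down the BMP receptor in the combination. Added staining that needs the transgene and survives that knockdown answers yes.

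I recommend proceeding once the osteoblast clones are made the first measurement.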